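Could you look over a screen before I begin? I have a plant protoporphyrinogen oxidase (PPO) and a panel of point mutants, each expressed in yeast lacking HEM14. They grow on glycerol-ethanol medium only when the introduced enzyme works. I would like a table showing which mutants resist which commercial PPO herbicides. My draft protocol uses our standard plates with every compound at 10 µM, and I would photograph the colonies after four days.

First establish, for every herbicide, a pH and dose at which yeast with the wild-type enzyme barely grows. Your draft could fill the table with false resistance, because stopping cells can take several hundred times the purified enzyme's IC50. Standard plates also cannot suit every compound. Saflufenacil acts better at pH 3, while carfentrazone acts better around pH 6–7.

For a weak acid, the uncharged share is 1/(1 + 10^(pH − pKa)), and this probably governs entry. Saflufenacil, with pKa 4.4, drops from about 96% uncharged at pH 3 to 2.5% at pH 6. Treat that only as a guide, since it fails to explain carfentrazone.

Begin by making the medium in two lots, at pH 3 and pH 6. Hot acid breaks down agar, so acidify once the autoclaved medium has cooled.

Dissolve the herbicides at 100 mM in DMSO. Center your saflufenacil series on 500 µM at pH 3, which takes 5 mL per liter, and your carfentrazone series on 100 µM at pH 6, which takes 1 mL per liter. Inspect for crystals, and write down whether you used carfentrazone ester or acid.

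Pour solvent controls at the corresponding pH, with 0.5% and 0.1% DMSO for those doses. Confirm that they support every complemented strain but not an empty-vector strain.

Next, plate wild type alone at both pH values, halving and doubling the doses. Once each herbicide nearly eliminates its growth, run the mutants alongside it in about four biological replicates, scoring each relative to its solvent control.

Leave a column unscored if wild type never stops growing. This can happen with fomesafen at either pH, although it is a strong enzyme inhibitor, and the reason is unknown. Such compounds need enzyme or whole-plant tests.

The suggested conditions have only narrow, qualitative support, so recalibrate for your strain, promoter, enzyme and inoculum. Do not present the doses as measures of relative potency or field resistance.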